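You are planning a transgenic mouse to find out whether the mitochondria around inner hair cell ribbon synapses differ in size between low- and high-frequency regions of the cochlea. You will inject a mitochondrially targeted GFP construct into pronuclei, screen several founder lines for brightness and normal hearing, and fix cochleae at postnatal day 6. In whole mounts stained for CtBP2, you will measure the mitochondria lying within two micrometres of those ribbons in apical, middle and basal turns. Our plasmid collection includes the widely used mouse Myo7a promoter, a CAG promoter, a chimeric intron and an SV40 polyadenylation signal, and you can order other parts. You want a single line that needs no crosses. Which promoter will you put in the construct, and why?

Picture what lies within two micrometres of an inner hair cell ribbon. The ribbon sits against the cell membrane, and directly across the cleft is an afferent terminal full of mitochondria. Supporting cell processes wrap around it, and at postnatal day 6 efferent terminals contact the hair cell too. Much of your measuring sphere is therefore outside the cell whose presynaptic mitochondria I take you to want.

CAG is the usual choice for a bright reporter, but that habit assumes that you can tell which cell a signal belongs to, or that a cross will restrict expression. You have no cross, and CtBP2 provides no cell outline. Mitochondria on opposite sides of the synapse could blur into one object, so a regional difference in nerve terminals might masquerade as a difference in hair cells. Picking the brightest founder would not solve that.

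The Myo7a promoter should confine the label to hair cells. It will probably label outer hair cells too, but they sit in separate rows, well beyond your radius. Expression in vestibular organs is equally harmless. Is day 6 too early? Myo7a comes on before birth, so even the later-developing apex should have had time to accumulate GFP.

A promoter fragment does not necessarily behave like the whole gene, however. Hair cell expression from Myo7a relies on regulatory sequence in its first intron, which a generic chimeric intron cannot replace. The integration site can also make expression patchy or graded, and brighter mitochondria tend to measure larger. That is something your founder screen can address without changing promoters.

The age does limit your interpretation. These mice cannot yet hear, and the base matures ahead of the apex, so any difference will describe developing synapses. No promoter would alter that.

I would use the Myo7a promoter, followed by mitochondrial GFP and the SV40 polyadenylation signal. Confirm by sequencing that your fragment includes the native first-intron enhancer, and choose the line whose day 6 inner hair cells are evenly labelled across all three turns, with dark neighbours. I am confident in preferring it to CAG, and fairly confident that several founders will yield one suitable line.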